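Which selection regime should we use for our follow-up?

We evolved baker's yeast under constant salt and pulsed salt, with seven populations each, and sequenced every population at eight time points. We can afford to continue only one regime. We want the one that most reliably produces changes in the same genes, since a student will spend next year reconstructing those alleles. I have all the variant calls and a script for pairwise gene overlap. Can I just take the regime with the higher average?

First count how many time points each individual mutation appears at in its own population, and run your comparison both with and without those seen only once. Your choice of regime could hinge on this.

Your student needs changes that last. Pooled lists also contain short-lived variants and calling errors, and when these fall in genes private to one population, they lower its overlap with every replicate. A regime with perfectly good repeatability can lose simply by having more of them. Raising the frequency cutoff still lets brief spikes through. Correcting for random overlap subtracts a tiny amount and leaves the inflated denominator in place.

Do the counting on a table stripped of ancestral, synonymous and low-frequency calls, and only afterwards merge mutations into genes. Two different mutations that each appear once in the same gene do not qualify. Give each population a full gene set and a persistent set, the latter requiring two or more detections but not fixation. Tally the genes that drop out, and see whether the tally follows regime, coverage or sequencing run.

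Next compute J = |A∩B| / |A∪B| for every pair within a regime, and subtract one regime's mean from the other's. Get a P value by reassigning whole populations to regimes and recomputing. A t-test on pairs would wrongly treat them as independent. Do this for both kinds of set and show both results.

Then decide from the persistent sets, looking at the size of the difference. If a lead collapses and the trailing regime shed more genes, transients probably created it. Cost may then be a better tiebreaker, although you have not proved the regimes equal. If the lead holds, transients alone do not account for it.

Before committing, add back high-frequency mutations that debut in the final sample and recheck the ranking. Sparse sampling can make the filter discard useful alleles, and persistent calls can be hitchhikers or mapping errors, so the reconstructions still need fitness assays.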